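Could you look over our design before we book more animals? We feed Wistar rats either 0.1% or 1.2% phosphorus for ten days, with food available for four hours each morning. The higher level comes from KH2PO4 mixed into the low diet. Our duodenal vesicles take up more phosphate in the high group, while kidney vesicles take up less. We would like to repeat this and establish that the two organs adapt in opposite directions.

Rebuild the diets before repeating it. KH2PO4 supplies acid and potassium along with phosphate, and your supplement yields around 280 mmol of acid per kilogram at blood pH. A chloride salt control would cover only the cation. The paradoxical intestinal rise is known from acidic diets and has not held up with pH-matched ones, so for now describe yours as an effect of a KH2PO4-supplemented diet.

1. Make a second high-phosphate diet from mixed salts. The dibasic molar fraction is 1/(1 + 10^(pKa − pH)), or about 0.61 for an effective pKa of 7 and a target of 7.2. Begin with 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram.

2. Measure each finished feed, including the base, in water slurries prepared the same way. Adjust until the base and blend agree. This is the step that matters most.

3. Total the sodium and potassium, and balance them or add control groups. The blend contributes almost 2% potassium. Measure urine pH and blood bicarbonate too, because feeds of equal pH can impose different metabolic acid loads.

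4. Give everyone the same feeding window and delay before sampling. Schedule can change the direction of the response to acidic diets, and a long fast can erase plasma phosphate differences while transport differences remain.

5. Weigh the food eaten and calculate phosphorus intake, particularly on any switch day.

6. Verify lower renal uptake and higher urinary phosphate in the high groups. Keep measuring transport directly, as transporter abundance may not follow it.

7. Run the low, KH2PO4 and blended diets together. If both high diets raise duodenal uptake, phosphate is supported. If only KH2PO4 does, the formulation is implicated.

You need that last comparison because the evidence for acidity as the cause is thin, no mechanism is established, and results vary among laboratories. Whatever you find, vesicles will not tell you about paracellular absorption.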